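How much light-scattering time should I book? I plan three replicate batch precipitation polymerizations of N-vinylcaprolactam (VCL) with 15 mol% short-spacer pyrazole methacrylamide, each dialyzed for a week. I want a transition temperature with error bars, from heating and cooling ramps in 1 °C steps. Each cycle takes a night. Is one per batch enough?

Best answer: Your schedule assumes that the slower of two competing reactants makes it into the product. Sometimes the faster one forms particles that leave it behind, and because that bias is systematic, replicates just repeat it.

VCL is your slower reactant and the source of the transition. At your loading, batch synthesis with this kind of comonomer can exclude it almost completely, probably because pyrazoles next to the backbone make the chains too hydrophobic. Expect uniform particles and three nights of nearly flat lines.

Make one pilot batch, and book only a short slot to compare sizes at 20 and 50 °C. Check its composition by proton NMR in deuterated chloroform, using weighed, dried material and an internal standard. Preferably make that pilot with a long-spacer pyrazole methacrylate, which tracks the feed. Failing that, add your comonomer about three minutes after initiation, which partly corrects the enrichment. Book the replicate ramps once the pilot contains VCL and shrinks.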